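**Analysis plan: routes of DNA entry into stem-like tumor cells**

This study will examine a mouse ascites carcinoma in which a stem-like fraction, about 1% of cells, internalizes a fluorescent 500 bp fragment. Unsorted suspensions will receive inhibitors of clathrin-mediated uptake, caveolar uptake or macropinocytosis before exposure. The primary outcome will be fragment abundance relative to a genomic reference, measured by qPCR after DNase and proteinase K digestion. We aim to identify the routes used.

The conventional first analysis would rank pathways by percent inhibition. However, some inhibitors raise this outcome about 5- to 30-fold in such tumors despite digestion. Because all cells contribute, modest entry into the majority could obscure complete inhibition in the stem-like fraction. We will therefore apply these rules.

1. Several drugs per pathway will be titrated against vehicle in this tumor, as their effects differ among cell types.
2. An impermeant dye will accompany the probe at every dose. Flow cytometry will provide labeled-cell counts and show whether leakage is minor compared with normal uptake.
3. Substantial probe in dye-positive cells will prompt us first to try reduced doses, alternative drugs or sorting for intact cells.
4. Conditions with little probe in those cells will proceed to interpretation, unless labeling or qPCR exceeds vehicle. In that case, dye-negative cells will be stripped and imaged to locate the probe.

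Pathways showing a large, unexplained increase will be recorded as untested. We will assign a route when independent inhibitors lower the stripped signal across repeated runs.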